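When you feed a compound to yeast expressing a plant P450, searching only for the plant's hydroxylated metabolite can make an active enzyme look inactive. Wheat oxidizes pinoxaden to an alcohol, but day-long yeast cultures expressing grass CYP81s that oxidize it give the carboxylic acid, with no detectable alcohol in the medium. Be alert whenever a long feeding should produce a primary alcohol, as hydroxylation of an aryl methyl group does. The likely explanation is that the P450 or yeast enzymes oxidize the alcohol further, although the alcohol could instead be escaping detection.

1. **Search the medium for the acid as well as the alcohol.** For pinoxaden at 24 hours, expect the acid. Allow for ester hydrolysis, then add 15.995 Da for the alcohol, 13.979 for the aldehyde and 29.974 for the acid. From de-esterified pinoxaden, the respective [M+H]+ ions are 333.181, 331.165 and 347.160.

2. **Check what your own system makes.** Feed P450-expressing and empty-vector yeast, and search for all three products at about 3 and 24 hours. Count P450-dependent acid, confirmed by fragmentation or a standard, as turnover even without the alcohol.

3. **Retest microsomal negatives in 24-hour cultures.** Some wheat CYP81s that give no detectable product from pinoxaden or clodinafop in microsomes oxidize both in live yeast, possibly because longer exposure lets product accumulate.

4. **Retest whole-cell negatives in microsomes.** Maize CYP81A9 and CYP81A16 hydroxylate nicosulfuron in microsomes yet give no detectable product in day-long cultures fed a lower dose. Poor uptake is a possible cause. Match doses when the assays disagree.

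5. **Use an easier substrate only to show that the enzyme works.** Tralkoxydim and chlorotoluron are workable controls for CYP81s. A positive control does not exclude a false negative: cultures expressing those maize enzymes oxidize bentazon yet miss their activity toward nicosulfuron.

Acid without detectable alcohol is established for pinoxaden, with wheat and Echinochloa enzymes in one yeast strain. Tralkoxydim and chlorotoluron also carry aryl methyl groups and still give detectable hydroxylated products after a day, although those products are not necessarily primary alcohols. With other substrates that can form a primary alcohol, other P450 families or other strains, keep both alcohol and acid as candidates and run the check. Call an enzyme inactive toward your compound only after searching for both products in both live cells and microsomes.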